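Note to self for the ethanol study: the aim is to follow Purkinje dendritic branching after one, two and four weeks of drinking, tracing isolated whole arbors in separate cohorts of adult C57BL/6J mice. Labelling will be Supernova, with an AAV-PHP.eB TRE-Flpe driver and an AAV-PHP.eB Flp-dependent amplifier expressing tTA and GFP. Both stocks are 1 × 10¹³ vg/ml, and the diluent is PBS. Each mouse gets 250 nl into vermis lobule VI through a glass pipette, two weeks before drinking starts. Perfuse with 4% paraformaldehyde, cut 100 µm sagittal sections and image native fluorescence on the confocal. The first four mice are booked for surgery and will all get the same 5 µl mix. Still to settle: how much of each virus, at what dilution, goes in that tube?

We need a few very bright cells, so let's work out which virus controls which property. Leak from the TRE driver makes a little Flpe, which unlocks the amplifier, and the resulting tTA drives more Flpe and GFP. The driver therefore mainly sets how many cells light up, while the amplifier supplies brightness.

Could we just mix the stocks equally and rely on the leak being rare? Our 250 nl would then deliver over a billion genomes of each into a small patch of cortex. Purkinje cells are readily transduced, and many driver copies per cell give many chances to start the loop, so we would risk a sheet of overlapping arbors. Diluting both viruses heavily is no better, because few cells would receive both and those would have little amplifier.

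So we keep the amplifier abundant and ask whether counting genomes can set the driver dose. Even a thousandfold final dilution delivers 2.5 million driver genomes, which sounds ample for a handful of cells. However, that impression assumes that a delivered genome has a reasonable chance of starting the loop in a Purkinje cell. We have not tested that assumption, and the chance could differ enormously between cell types. Efficient infection tells us little about it.

The missing number has only been found by trying mixtures in animals. Purkinje cells turn out to label sparsely at a driver to amplifier ratio near 1:30, far richer than the 1:1,000 or less used in hippocampus. Even then, only around a tenth of infected Purkinje cells light up, sometimes just one or two in a section, which suits tracing whole arbors.

Our stocks have equal titres, so we put in 3 µl of amplifier stock, 1 µl of driver prediluted 1:10, and 1 µl of PBS. This is a starting point with limited support. We should count isolated arbors in these four mice at three weeks, then adjust only the driver, within about 1:10 to 1:100, before injecting the remaining cohorts.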